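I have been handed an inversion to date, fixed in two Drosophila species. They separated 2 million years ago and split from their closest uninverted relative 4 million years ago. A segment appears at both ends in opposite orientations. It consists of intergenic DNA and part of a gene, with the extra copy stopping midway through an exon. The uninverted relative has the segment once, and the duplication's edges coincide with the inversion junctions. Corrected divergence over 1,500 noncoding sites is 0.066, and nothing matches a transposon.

Before converting that divergence, I should ask whether the copies could be older than the inversion. That happens when a gene duplicates in tandem and a later inversion breaks between the copies, carrying one to the far end. I would suspect it if I had two complete genes, particularly from a tandem family, or an adjacent pair in a close uninverted species.

What I have is an arbitrary piece of chromosome that ends inside an exon and is bounded by the junctions themselves. Repair of staggered breaks leaves just this structure, and the closest relative shows no tandem pair. The duplication and inversion arose together, so the ordinary calculation applies.

With a neutral rate of 0.011 per site per million years, T = K/(2r) = 0.066/0.022 = 3.0 million years. Sampling error gives a 95% interval of roughly 2.4–3.6 million years, before allowing for uncertainty in the rate. That sits within the 2–4 million years allowed by the species tree. I will report the inversion as about 3 million years old.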